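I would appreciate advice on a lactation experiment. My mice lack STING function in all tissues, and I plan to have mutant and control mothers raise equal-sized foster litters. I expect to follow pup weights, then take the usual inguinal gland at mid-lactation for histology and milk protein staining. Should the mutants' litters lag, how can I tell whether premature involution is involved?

Collect thoracic #3 alongside inguinal #4 from every mother. In fostering STING mutants, #3 is involuted at mid-lactation even though #4 has normal involution markers. The #4 gland also stains strongly for β-casein while pups grow poorly, so that stain cannot vouch for milk delivery.

Score each gland separately for alveolar loss together with elevated pSTAT3 and cleaved caspase-3 and diminished pSTAT5. Compare genotypes position by position, with one replicate per mother, and test whether the gap between her glands depends on genotype. Look over the other pairs at dissection.

The positional split could reflect built-in differences in developmental signaling or, alternatively, milk stasis when weak pups leave #3 teats unused. As for growth, regression is more likely to be contributing to the deficit than merely following from it. Record teat use and deaths, and replace lost pups. Pups also desert teats that have already dried up, so timing matters: if #3 alone regresses, add a collection on days 1–2 to see which change comes first.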